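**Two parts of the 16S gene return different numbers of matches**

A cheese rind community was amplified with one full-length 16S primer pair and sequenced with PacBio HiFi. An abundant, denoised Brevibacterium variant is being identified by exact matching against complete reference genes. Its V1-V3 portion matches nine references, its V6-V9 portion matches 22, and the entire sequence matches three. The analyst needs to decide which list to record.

Regions amplified in separate reactions can yield very different read counts for the same organism. When a mixture model fits those counts jointly, it may add references to account for the imbalance or for sequencing errors. Such data call for single-region reconstructions alongside the joint one, followed by a comparison of their ambiguity.

**Diagnosis:** Here, both portions come from the same full-length amplicon, and one denoised sequence is being matched directly. There are no separate regional counts to reconcile. Any reference that matches the entire sequence must also match each portion, so including more bases can only shorten the list or leave it unchanged. The different totals are expected.

**Action:** Record the three full-length matches. Separate regional reconstructions are unnecessary. Make the routine checks that primers and chimeras were removed, and note the database release. Keep all three references as tied candidates, since this sequence cannot distinguish them. An exact 16S match does not establish strain identity, and the rind organism may be an undeposited strain with the same gene sequence.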